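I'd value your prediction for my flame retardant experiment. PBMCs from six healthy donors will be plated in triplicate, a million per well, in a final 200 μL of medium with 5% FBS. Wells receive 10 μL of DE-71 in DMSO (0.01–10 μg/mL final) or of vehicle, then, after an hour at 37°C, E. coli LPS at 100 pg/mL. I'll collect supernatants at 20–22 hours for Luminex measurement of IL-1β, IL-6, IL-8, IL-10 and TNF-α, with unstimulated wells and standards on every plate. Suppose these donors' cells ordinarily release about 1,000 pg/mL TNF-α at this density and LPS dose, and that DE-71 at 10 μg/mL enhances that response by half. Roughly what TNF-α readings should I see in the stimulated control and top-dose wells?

Let's put the volumes on the board first. A 50% enhancement would take 1,000 pg/mL to 1,500, provided the cells behave as usual. At 0.1% DMSO we could reasonably assume that. But we are adding 10 μL of DMSO solution to a final 200 μL, which makes 5%, or about 0.7 M.

Is that enough to matter? DMSO can dampen LPS-induced cytokine production at around 1–2%, and 5% overnight is also likely to injure monocytes. Here it arrives an hour before a small LPS stimulus. Matching the vehicle gives both groups the same exposure, but leaves little response for DE-71 to enhance. The Luminex standards would still look fine.

As written, we should expect both stimulated control and top-dose wells to read far below 1,000 pg/mL, as a rough guess from background to 100 or 200 pg/mL, with no dependable 50% difference. We can fix this by diluting a 10 mg/mL DMSO stock 1:50 in serum-containing medium, checking for precipitation, and adding 10 μL of that. With every well at 0.1% DMSO, and LPS-only wells to confirm the baseline, we would expect about 1,000 and 1,500 pg/mL.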